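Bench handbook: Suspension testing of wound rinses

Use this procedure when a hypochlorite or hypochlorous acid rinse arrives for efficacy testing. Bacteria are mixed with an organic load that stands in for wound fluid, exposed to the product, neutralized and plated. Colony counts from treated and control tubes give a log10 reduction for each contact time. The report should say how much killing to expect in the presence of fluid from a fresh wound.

Chlorine consumption depends more on a load's composition than its total protein. Low albumin alone overstates killing, while albumin with erythrocytes can understate it.

1. Suspend bacteria in 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride (pH 7.2), because peptides mimic exudate's protein fragments.
2. Mix 1:1 with 3 g/L albumin and wait two minutes. Omit erythrocytes, which may quench excessively.
3. Add four times that volume of rinse.
4. Neutralize at 1, 5 and 15 minutes to catch delayed killing.
5. Check against equally diluted acute exudate, because validation is limited.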